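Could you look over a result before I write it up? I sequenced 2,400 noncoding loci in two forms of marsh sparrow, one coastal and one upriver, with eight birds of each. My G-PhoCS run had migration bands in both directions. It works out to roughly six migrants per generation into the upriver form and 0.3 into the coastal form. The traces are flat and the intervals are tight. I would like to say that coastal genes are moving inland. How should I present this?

The figure that catches my eye is six migrants per generation. Once Nm passes roughly 1, changing the seed can change the estimate and even swap donor and recipient. Your sparrows may be so thoroughly mixed that several histories fit, and a chain sitting on one of them still gives tidy traces. That puts the 0.3 in doubt too.

First, get at least three runs with different seeds. For each direction in each run, multiply the mutation-scaled migration rate by the receiving form's θ and divide by four. Present these Nm values side by side, without averaging away disagreements.

Next, test your own design, since not every dataset need behave this way. Simulate matching sizes, divergence and sampling, with one-way and equal exchange at Nm from 0.01 to 10. Fit each dataset several times with your settings. Does the true direction come back, and does equal exchange ever look lopsided?

Unless the reruns and simulations both back inland movement, write: "Gene flow was high (Nm > 1), but its precise amount and direction could not be resolved." Near-zero FST or ancestry tracts would help corroborate extensive mixing.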